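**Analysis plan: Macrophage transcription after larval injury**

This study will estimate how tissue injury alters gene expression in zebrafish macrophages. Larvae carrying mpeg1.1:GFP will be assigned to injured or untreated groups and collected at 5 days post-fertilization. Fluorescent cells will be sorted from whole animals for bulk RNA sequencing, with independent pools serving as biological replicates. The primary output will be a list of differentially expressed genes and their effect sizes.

**Rationale.** Macrophage identity will require evidence beyond GFP. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils express *mpeg1.1* at this stage, so autofluorescence exclusion retains them and GFP reanalysis overstates purity. Measured expression is (1 − f)M + fC, where f is the contaminants' RNA share and M and C are macrophage and contaminant expression. Injury could change f and thereby imitate regulation.

**Collection.** Fish will also carry a red *mfap4* reporter and, where feasible, a neutrophil reporter in a third color. Activation markers will not define the population, because they omit many responding macrophages. Dissociation will use cold trypsin on ice, with 1 µM actinomycin D during digestion and washing. Each reporter will have nontransgenic, single-color and fluorescence-minus-one controls. We will retain live, non-autofluorescent singlets that carry both macrophage labels and no neutrophil label.

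**Validation.** Because this strategy is unproven in our stocks, pilot qPCR will compare double-positive, GFP-only and total GFP-positive fractions for the following markers.

| Population | Markers |
|---|---|
| Metaphocytes | *cldnh, epcam, prox1a* |
| Dendritic-like | *flt3, spock3, hepacam2* |
| NK-like | *eomesa, gata3* |
| Neutrophils | *mpx, lyz* |
| Unidentified | *rbp4, sparc, col1a2* |

Acceptance requires depletion of each set in double-positives, particularly the dendritic-like set, since those cells may share *mfap4*. Single-cell sequencing or in situ hybridization will quantify residual contaminants and reveal macrophage subsets left in the GFP-only fraction. Gates will then be locked for all replicates.

**Library review.** Before testing differential expression, we will flag samples in which several markers of one population rise together.

**Contingency.** Should no second reporter pass, we will use single-cell sequencing and sum macrophage counts within each biological replicate. Otherwise, bulk results will be reported as describing mpeg1.1-positive cells.

**Limitations.** Identities are inferred from markers, and contamination estimates will apply only to our line, stage and dissociation.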